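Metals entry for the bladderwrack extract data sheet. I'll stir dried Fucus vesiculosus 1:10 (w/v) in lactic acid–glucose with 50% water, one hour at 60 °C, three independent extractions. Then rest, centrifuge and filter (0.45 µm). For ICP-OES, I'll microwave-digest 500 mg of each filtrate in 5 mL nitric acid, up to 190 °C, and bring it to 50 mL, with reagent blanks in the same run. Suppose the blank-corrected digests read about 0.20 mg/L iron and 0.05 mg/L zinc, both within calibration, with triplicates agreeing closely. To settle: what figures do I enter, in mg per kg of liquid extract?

Taking 0.500 g to 50 mL means that each 1 mg/L in the digest represents 100 mg/kg of filtrate. You weighed the portion, so no density correction is needed, and the 1:10 extraction ratio doesn't enter the calculation.

I considered whether preparation or the matrix could bias the readings. Iron and zinc aren't volatile at 190 °C and stay dissolved in nitric acid, while roughly 250 mg of lactic acid and glucose is a manageable digestion load. After hundredfold dilution, seaweed salts should be at most a few hundred mg/L. With acid-matched standards, I'd expect effects of a few percent, far short of the 25% that would shift these figures by 5 and 1 mg/kg respectively.

Digestion contamination is covered by your blanks. They won't capture metal from the extraction solvent or equipment, but that metal really is in the extract, so it belongs in this entry. You would only need a solvent blank to attribute it all to the seaweed.

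Enter iron at about 20 mg/kg and zinc at about 5 mg/kg of filtered liquid extract, as the mean of three independent extractions with their standard deviation.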